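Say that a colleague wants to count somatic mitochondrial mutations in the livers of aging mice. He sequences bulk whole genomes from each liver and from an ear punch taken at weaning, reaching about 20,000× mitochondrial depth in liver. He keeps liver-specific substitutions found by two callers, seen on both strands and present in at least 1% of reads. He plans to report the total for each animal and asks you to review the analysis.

The decision that most needs review is the 1% cutoff. About 200 supporting reads make such a call look secure. In bulk human tumor genomes, however, calling that low can admit an excess of T>G substitutions despite similar depth and the same safeguards. The extra calls are suspected artifacts and may inflate counts. Whether mouse liver behaves this way is not established, so he should examine his own calls before adding them up.

1. Build one consistently filtered set. A workable choice is the overlap between Mutect2 in mitochondrial mode and a paired caller based on SAMtools mpileup. Require at least two supporting liver reads on each strand and a mutant read fraction below 1% in the ear sample. The positions masked in human data, 513–525 and 3105–3109, are human coordinates and should not be copied onto the mouse reference.
2. Split the calls into those at 1–5% and those above 5%, pooling animals to get enough for a spectrum.
3. Plot the proportion of each substitution type by heavy and light strand for both groups, with the control region separate. For orientation, the human tumor pattern is mainly heavy-strand C>T and light-strand T>C, reversed in the control region. The deciding comparison is between his own two groups.
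4. If the spectra match, use the lower cutoff and confirm key calls in an independent library. If the lower group gains T>G or loses strand bias, or there are too few calls to compare, use 5%.
5. If low-level mutations are themselves what he wants to study, validate them in independent, error-corrected libraries before interpreting them. A 5% cutoff discards real ones too, so a small count above it would not show that they are rare.

Until the comparison supports going lower, he should report each animal's count above 5%, with the threshold stated.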